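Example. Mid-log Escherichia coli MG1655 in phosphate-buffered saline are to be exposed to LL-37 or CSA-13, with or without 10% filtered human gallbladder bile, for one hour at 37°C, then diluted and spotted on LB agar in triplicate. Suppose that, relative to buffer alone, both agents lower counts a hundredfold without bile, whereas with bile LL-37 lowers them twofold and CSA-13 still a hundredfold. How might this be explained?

Consider what a cell meets during that hour. In buffer its growth slows, but it stays viable, and either cationic agent can bind its lipopolysaccharide and damage its membranes within minutes. With bile present, it also meets detergents. Could those be doing the killing? E. coli is a gut organism whose outer membrane and efflux pumps protect it well against bile salts, and dilution before plating largely ends the exposure. Your numbers also limit the effect: bile plus LL-37 removes only half the cells, so bile alone is very unlikely to account for a hundredfold drop. A bile-only tube would show whether it contributes to that twofold loss.

Now follow the agents. LL-37 is a cationic, amphipathic helix that encounters abundant anionic bile salt and phospholipid micelles, along with mucin, before reaching a cell. Binding to these leaves little free peptide, and proteolysis could contribute. CSA-13 is a small cationic steroid built on a bile acid scaffold, with no peptide bonds to cleave. It might be partly bound too, with its dose in excess or bile helping to finish off damaged cells. That could conceal some loss of potency, which a dose series would reveal, but it would not erase the contrast at these doses.

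The likeliest explanation is that bile sequesters LL-37 and largely abolishes its killing, while enough CSA-13 remains available to kill about 99% of the cells. Your counts reflect a real difference in how the two agents perform in bile.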